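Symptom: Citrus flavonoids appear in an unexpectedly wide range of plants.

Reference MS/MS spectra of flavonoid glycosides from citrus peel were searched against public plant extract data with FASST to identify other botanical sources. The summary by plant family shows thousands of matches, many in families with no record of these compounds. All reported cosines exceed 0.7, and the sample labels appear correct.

Likely cause: The search scores simplified spectra, so peaks that contradict a match may go unseen. Most hits can be spurious, and spot checks will not remove them.

Fix: Retrieve the original scan for every hit, excluding any you cannot obtain. Pair unfiltered peaks one-to-one (0.02 Da at high resolution) and recalculate cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²) from consistently scaled intensities. Include unpaired peaks in the denominator. Recount the families using only hits above 0.7 with, initially, three or more matched ions. Treat these as putative until checked against standards.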